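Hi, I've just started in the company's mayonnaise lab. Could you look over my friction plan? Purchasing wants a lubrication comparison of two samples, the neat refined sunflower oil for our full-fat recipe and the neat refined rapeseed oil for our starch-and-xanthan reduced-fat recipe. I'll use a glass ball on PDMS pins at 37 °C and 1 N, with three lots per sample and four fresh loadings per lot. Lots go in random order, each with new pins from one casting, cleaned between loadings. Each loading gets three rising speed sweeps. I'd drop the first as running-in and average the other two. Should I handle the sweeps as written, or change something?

What goes into the cup is neat refined oil, so I need to picture a single liquid passing through the contact. The starch and xanthan belong to the recipe and never reach the instrument. At 37 °C both oils are fully liquid and Newtonian, and a small loading should warm quickly.

During the first sweep, the oil wets the surfaces and the pins settle under load. Would discarding that sweep lose anything about the sample? With mayonnaise it could, because droplets coalesce and thickener structure breaks down, leaving later sweeps to measure an altered material. These oils have no such structure to lose. The first sweep mostly records the contact bedding in, which purchasing has no use for.

Between sweeps, the speed falls and the film thins, but the surrounding oil is drawn back in as the ball accelerates. Sweeps two and three therefore see the same lubricant. Evaporation is negligible, and so is oxidation over such a short, mild run. Averaging them gives one sensible curve per loading.

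Then the oil is cleaned off and the pins are reused. A little could remain on or in the PDMS, but bulky triglycerides barely swell it, and any residue meets only more of the same lot. Wear over twelve lubricated sweeps at 1 N should be small, and every lot gets the same history. New pins from one casting prevent carryover between oils, while random order keeps drift from favouring either. With three lots each, I can judge any difference against lot variation.

I would handle the sweeps exactly as written, dropping the first as running-in and averaging the second and third for each loading. I'm confident this gives a fair lubrication comparison of the two neat oils.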